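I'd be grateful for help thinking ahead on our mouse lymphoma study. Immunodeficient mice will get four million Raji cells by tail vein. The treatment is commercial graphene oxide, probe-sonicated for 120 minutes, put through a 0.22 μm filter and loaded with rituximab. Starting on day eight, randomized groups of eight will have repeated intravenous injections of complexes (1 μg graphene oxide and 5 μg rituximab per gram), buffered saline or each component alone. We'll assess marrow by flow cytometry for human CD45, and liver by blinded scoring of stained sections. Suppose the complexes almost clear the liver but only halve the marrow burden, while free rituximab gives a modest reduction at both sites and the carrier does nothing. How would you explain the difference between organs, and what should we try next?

Attaching rituximab to a sheet changes where it travels as well as how it engages CD20. Matched doses therefore do not mean matched exposure. The liver receives a large blood flow and captures much of an injected particle dose, whereas marrow has permeable sinusoids but generally receives a much smaller share.

One concern is that the sheets aggregate in serum or lodge in the lungs before reaching tumour. Prolonged sonication, 0.22 μm filtration and a protein coating make wholesale trapping unlikely, since the starting sheets are far smaller than capillaries. It would also have to remove most of the dose, which fits poorly with near clearance of liver disease. Lung trapping occurs upstream of both organs, so it would not itself explain their difference.

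The organs are also measured differently. Histology can miss scattered cells that flow cytometry detects, and a human CD45 percentage can understate killing in heavily infiltrated marrow. Comparing each organ with its own saline control does not fully cancel those effects. Still, they would have to be large to turn equal responses into near clearance versus a halving, and free rituximab looks similarly modest by both methods. They are more likely to affect the size of the gap than to create it.

The likeliest explanation is greater delivery of active complex to the liver, possibly helped by Kupffer cells removing coated tumour cells, with marrow relatively underexposed. Next, measure labelled complex in liver, marrow, spleen and lung, tracking both carrier and antibody, and record absolute tumour cells per femur alongside human CD45 staining of liver. If marrow exposure is low, try smaller or PEGylated sheets to reduce hepatic capture, confirming that they retain activity, or give more frequent doses. If surviving marrow cells are already well coated, turn instead to niche protection and combination treatment.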